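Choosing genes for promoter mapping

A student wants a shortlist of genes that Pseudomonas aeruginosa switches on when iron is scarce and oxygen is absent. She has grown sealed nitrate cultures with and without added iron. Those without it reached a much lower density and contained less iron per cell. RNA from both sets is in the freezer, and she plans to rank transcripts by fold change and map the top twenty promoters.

The shortlist depends on the cells having mounted a starvation response, which poor growth and low iron content do not establish. During nitrate respiration, omitting iron nearly arrests growth while barely inducing PrrF or pvdS. Her ranking could therefore mostly reflect stalled growth.

She should test the frozen RNA for both markers and, if they are flat, rebuild the comparison:

1. Prepare defined medium with 10 mM nitrate, 5 µM Fe(II), 1 mM calcium, 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel.
2. Give one arm 10 µM calprotectin, an Fe(II)-binding protein that permits growth while strongly inducing both markers. Give the other equal buffer.
3. Inoculate metal-replete cells at OD600 0.05 in stoppered, oxygen-purged, acid-washed glass. Harvest after about 8 hours at 37°C.
4. Rank genes only after confirming growth alongside raised PrrF, feoB, and phuR. This check matters because results vary between laboratories.

Calprotectin also binds zinc, manganese, and nickel, so she should inspect znuA and mntH2 and treat each candidate's link to iron as provisional.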